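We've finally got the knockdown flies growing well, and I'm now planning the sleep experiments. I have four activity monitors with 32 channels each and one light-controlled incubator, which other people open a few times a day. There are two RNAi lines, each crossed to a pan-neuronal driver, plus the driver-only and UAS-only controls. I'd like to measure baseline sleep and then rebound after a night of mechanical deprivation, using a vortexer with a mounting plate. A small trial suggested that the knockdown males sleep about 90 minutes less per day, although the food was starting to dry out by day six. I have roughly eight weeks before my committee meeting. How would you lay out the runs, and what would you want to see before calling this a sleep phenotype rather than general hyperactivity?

I'd do three independent runs, each with about 25 males from all five genotypes, randomised across monitors.

1. In weeks 1 and 2, stagger crosses, arrange undisturbed incubator time and pilot the vortexer. Try two seconds randomly within every 20, aiming for over 90% sleep loss. Check that vibration doesn't wake unshaken flies, and run those separately if it does.
2. In weeks 3 to 5, run weekly. Load males aged three to five days, then allow one day of acclimation, three of baseline, 12 hours of night deprivation and 24 hours of recovery. Shake two monitors, leaving two as controls. To prevent drying, use longer plugs of fresh 5% sucrose, 2% agar, seal with wax and add a water tray.
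3. Keep weeks 6 to 8 for arousal tests, repeats and analysis.

I'd call it a sleep phenotype if both RNAi lines consistently sleep less than both parental controls, without more beam crossings per waking minute. Shorter bouts and longer sleep latency add support. If waking activity also rises, use video and responses to graded stimuli to see whether sleep itself has changed.

Express rebound as the percentage of lost sleep recovered, corrected for unshaken controls, since short sleepers have less to lose. Normal rebound would still be compatible with a baseline sleep defect.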